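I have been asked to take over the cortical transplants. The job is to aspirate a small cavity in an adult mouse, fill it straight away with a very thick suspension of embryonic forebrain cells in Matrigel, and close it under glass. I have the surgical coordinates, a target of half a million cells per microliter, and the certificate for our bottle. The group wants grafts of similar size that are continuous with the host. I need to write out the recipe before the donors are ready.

A recipe dashed off today would say half Matrigel, to be safe, when even a third or a quarter can leave uneven grafts with border gaps. I will start with one volume in four of cold medium and give it up to half an hour to set. That probably misses the textbook firm-gel concentration, but the walls and crowded cells may provide the remaining support. Five volumes of medium would likely cost me graft area, though vessels might benefit. Since labs disagree, I will pilot 1:3, 1:4 and 1:5 and inspect fill, contact and vasculature after a fortnight.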